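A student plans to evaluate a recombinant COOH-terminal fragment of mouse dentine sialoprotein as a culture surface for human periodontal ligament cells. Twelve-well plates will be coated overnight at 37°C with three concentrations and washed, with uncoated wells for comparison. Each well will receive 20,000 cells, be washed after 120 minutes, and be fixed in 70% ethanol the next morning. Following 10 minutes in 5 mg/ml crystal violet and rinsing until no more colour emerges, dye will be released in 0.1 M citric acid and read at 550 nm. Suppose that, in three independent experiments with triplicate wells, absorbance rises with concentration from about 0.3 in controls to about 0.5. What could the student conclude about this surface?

The coating deserves a look first, because dentine sialoprotein is acidic and crystal violet is cationic, so the surface could hold dye without any cells. However, washing leaves only an adsorbed film, roughly a microgram or less per well, whereas the attached cells supply several micrograms of protein plus strongly staining nucleic acids. To explain your result, that film would have to retain two-thirds as much dye as all the control cells, even after exhaustive rinsing. A few hundredths of an absorbance unit is plausible, but 0.2 is unlikely. A coated, cell-free well would cheaply measure this contribution.

The overnight wait also does more than hold the cells until fixation. Assuming they are returned to medium, they can spread, divide or die. The 120-minute wash has already selected the adherent cells, though, and growth alone would need about three-quarters of an extra doubling overnight to turn 0.3 into 0.5. That is too much for freshly plated ligament cells, which typically take a day or more to double. Smaller differences in growth or survival could contribute.

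The remaining steps could alter recovery. Ethanol fixes the cells and extracts some lipid, rinsing removes loose dye, and citric acid releases bound dye while potentially shifting its colour through protonation. With equal volumes and timing, these act similarly across wells and give no good reason for a trend with coating concentration.

The student can reasonably conclude that the fragment improves attachment and retention of human periodontal ligament cells in a concentration-dependent way, giving about 1.7 times the adherent-cell signal of uncoated plastic at the highest concentration. The likeliest explanation is that more cells held on through the two-hour wash. The experiment does not establish a specific receptor, superiority over other protein coatings, or any effect on differentiation.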